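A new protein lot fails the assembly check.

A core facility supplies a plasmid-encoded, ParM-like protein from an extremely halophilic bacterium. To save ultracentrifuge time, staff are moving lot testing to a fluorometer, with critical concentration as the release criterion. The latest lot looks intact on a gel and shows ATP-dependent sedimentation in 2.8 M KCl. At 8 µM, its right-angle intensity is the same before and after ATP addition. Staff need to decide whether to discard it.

Keep the lot. Sedimentation that depends on ATP suggests active protein, and a fresh preparation may read just as flat. In molar salt, actin-family polymers can be undetectable by scattering until a crowding agent is present.

1. Retest 8 µM protein in the presence and absence of 17.6% PEG 8000. Allow three hours at 37 °C after adding 3 mM MgATP, then measure at 90° and 315 nm.
2. Run ADP and buffer-only controls in parallel. Reduce the PEG if either becomes bright, inspect for KCl crystals, and record the final salt concentration.
3. Once only the ATP sample responds, titrate protein across the sedimentation threshold, placing several points beneath it. Confirm stable endpoints with a later reading.
4. Subtract blanks containing PEG and fit I = b + m·max(0, C − Cc), with total protein C, baseline b, slope m and critical concentration Cc.
5. Check this apparent Cc against sedimentation without PEG before adopting it for lot release, since crowding may alter it.

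The PEG level and timing derive from one archaeal protein and may need adjusting for this product.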